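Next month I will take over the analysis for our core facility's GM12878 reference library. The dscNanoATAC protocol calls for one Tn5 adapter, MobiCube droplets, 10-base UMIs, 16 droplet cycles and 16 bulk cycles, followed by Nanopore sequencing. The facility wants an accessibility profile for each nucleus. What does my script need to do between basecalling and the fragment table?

Above all, it must let through reads with the same UMI on both sides. Treating those as artifacts sounds reasonable, but with this protocol they make up about four fifths of dual-barcode reads. Around three fifths of retained reads have both barcodes, so I'd be losing 0.8 × 0.6, or about half.

I'll parse both ends, look up the cell barcodes in the whitelist, and remove reads with no hit or with conflicting hits. Matching UMIs, differing UMIs and lone barcodes will all proceed.

At that stage, before clipping is filtered, I'll inspect about 100,000 reads. Matches should greatly outnumber those from UMIs shuffled within each nucleus, involve diverse UMIs, and flank inserts that align once. A read containing an insert and then its reverse complement is an artifact and won't be counted.

Next I'll select primary alignments with mapping quality of at least 30 and soft and hard clipping each under 150 bases. The last step will be deduplication by cell and mapping position, using umi_tools with --per-cell and --ignore-umi.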